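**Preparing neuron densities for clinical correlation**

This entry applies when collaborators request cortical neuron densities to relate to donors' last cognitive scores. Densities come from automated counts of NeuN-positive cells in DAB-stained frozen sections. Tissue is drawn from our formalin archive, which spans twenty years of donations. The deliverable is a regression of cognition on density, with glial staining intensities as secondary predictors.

1. Look up each donor's fixation duration, because neurons that no longer stain get counted as lost.
2. Select the antibody on its record in old tissue, regardless of clonality. Begin with Abcam ab104224 (1:5,000), which can withstand twenty years' fixation; ab177487 may fail by five.
3. Confirm labeling at both ends of the archive before counting, since findings differ between laboratories and regression cannot rescue blank sections.
4. Match or adjust for duration separately for every stain. Storage generally lowers NeuN, Iba1 and Nissl intensity but may raise GFAP, so one shared correction misleads.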